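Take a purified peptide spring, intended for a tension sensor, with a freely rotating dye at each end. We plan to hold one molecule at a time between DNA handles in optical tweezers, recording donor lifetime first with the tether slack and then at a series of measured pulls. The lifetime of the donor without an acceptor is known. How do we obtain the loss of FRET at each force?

An excited donor decays at rate 1/τD, and transfer adds a rate k, so 1/τ = 1/τD + k. Efficiency is therefore E = kτ = 1 − τ/τD. Subtracting the loaded efficiency from the unloaded one gives ΔE = [τ(F) − τ(0)]/τD.

Everything depends on τ(0). Borrowing it from a truncated construct fails for two nuclear envelope sensors in mouse embryos, which read shorter than their controls. Here it comes from the same isolated molecule, mechanically slackened, with no substitute construct, neighbours or fixed dye alignment. Use the slack lifetime as zero force and plot ΔE against the measured pull.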